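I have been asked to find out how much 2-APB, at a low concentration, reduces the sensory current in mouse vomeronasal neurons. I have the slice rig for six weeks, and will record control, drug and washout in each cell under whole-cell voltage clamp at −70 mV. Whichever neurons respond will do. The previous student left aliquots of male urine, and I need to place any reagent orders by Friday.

I need a current big enough to lose a fraction of. Urine at 1:100 activates many neurons but gives only a few picoamperes, burying partial block in noise. I will order 17β-estradiol 3,17-disulfate (E1050) and screen apical cells at 10 nM. Responders will be scarce, perhaps one in ten or far fewer, but I can plan around 500 pA, so 20% block becomes 100 pA. That amplitude has thin support, so I will check it in our mice first, then calculate 1 − I(drug)/I(control) within each cell.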